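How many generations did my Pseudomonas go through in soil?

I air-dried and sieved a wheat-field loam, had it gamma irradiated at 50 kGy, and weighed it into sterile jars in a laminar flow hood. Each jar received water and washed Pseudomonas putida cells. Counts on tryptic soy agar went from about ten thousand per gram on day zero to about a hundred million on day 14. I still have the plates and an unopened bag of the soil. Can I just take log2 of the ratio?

Best answer: Your soil was dry when irradiated, and every jar was inoculated. Drying makes bacteria more tolerant of radiation, and organisms such as Deinococcus can survive even 50 kGy. Once watered, they can multiply on dead biomass and form colonies on your agar. The hood cannot remove what was already there. How often this happens is poorly known, so check your batch.

First, rewet the spare soil in replicate sterile jars without inoculum. Match the original moisture, temperature and handling, and plate at intervals through day 14. An immediate test alone can miss rare survivors. Keep the plates for at least a week and report your detection limit.

Second, test representatives of each colony type on your saved plates by strain-specific PCR. Net doublings are log2(fN/N0), where N is the final total, f is the fraction confirmed as your strain and N0 is its day-zero count, with both counts per gram of dry soil.

Blank controls and confirmed colonies would justify your simple ratio. Until you check, the final count is only an upper bound on recoverable P. putida.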